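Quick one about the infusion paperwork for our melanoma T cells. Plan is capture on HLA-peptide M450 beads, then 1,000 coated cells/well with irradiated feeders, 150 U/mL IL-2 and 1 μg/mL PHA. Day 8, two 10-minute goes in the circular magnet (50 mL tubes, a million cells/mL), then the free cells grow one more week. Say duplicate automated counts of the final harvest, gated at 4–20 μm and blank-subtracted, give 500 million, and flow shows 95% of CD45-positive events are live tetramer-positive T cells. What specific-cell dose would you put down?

M450 beads are 4.5 μm across, so any stragglers would fall inside your counting gate while being left out of the CD45 denominator. To inflate the dose by even 1%, though, you'd need about five million of them in the final harvest. You're seeding only 1,000 coated cells per well, so even ten plates at a few beads per cell would carry roughly a few million beads at the outset, and beads don't multiply. By day 8 most have been shed, and two magnet passes should remove nearly all of them, along with any cells still attached. What remains is far below counting error. Residual beads still get their own release test because they aren't injectable material, but they won't move this number.

The irradiated feeders should be largely gone after two weeks, and your 95% already allows for dead or nonspecific CD45-positive cells. That leaves 500 million × 0.95, so I'd put down 4.75 × 10⁸ viable antigen-specific T cells, assuming the whole harvest is infused.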